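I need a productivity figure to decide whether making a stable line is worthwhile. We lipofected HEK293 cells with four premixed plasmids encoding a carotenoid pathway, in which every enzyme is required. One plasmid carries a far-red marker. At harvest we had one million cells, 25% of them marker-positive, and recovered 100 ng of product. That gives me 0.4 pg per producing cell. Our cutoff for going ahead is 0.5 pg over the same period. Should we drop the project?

Don't drop it yet, because your denominator probably includes cells lacking an enzyme. Even with thousands of copies delivered, only about a third of expressing cells may express all four plasmids, and more DNA is unlikely to help.

The complete share of marker-positive cells is c / [c + q(1−c)], where c is the complete share of all expressing cells and q is the share of partial cells showing your marker. If the plasmids behave alike, q is between 1/4 and 3/4. With c near one third, roughly 40% to 65% of your marked cells are complete. That implies about 0.6 to 1.0 pg each, above your cutoff.

This is a derived estimate from thin evidence, and your cells may co-express better. Before committing, repeat with a separate reporter on every plasmid, avoiding any product fluorescence. Compensate with single transfections, and set thresholds with controls omitting one plasmid each. Divide product by the number of live singlets positive for all four. Then sort complete, partial and negative cells, check purity, and confirm which make the product.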